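Just before a recording pipette touches a cultured neuron, fluid from its tip begins opening force-sensitive channels. A calcium wave follows, leaving some nearby neurons unusually excitable, so investigators should wait five to ten minutes before recording. More generally, gaining access to a cell can stimulate it.

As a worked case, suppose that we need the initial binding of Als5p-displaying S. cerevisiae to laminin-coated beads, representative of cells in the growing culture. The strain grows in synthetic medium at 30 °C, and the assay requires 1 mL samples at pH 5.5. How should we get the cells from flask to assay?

Any transfer exerts force, and a cell that senses force may arrive changed. The customary spin into buffer would be our approaching pipette, and Als5p, which probably clusters under force, our sensor. Binding would read high and be attributed to growth in the flask. The neuron's remedy does not carry over, however, because waiting has not been shown to restore these yeast.

Since pelleting once and resuspending gently can multiply initial adhesion by about 1.7, we set the pH during growth. Use medium containing 50 mM MOPS at pH 5.5, or MES, which buffers better there. Measure density on a separate aliquot, swirl the flask, and pipette samples slowly into the tubes. Shake with beads at 170 rpm for ten minutes at most. Should an exchange become unavoidable, validate it in the culture's own medium against uncentrifuged cells.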